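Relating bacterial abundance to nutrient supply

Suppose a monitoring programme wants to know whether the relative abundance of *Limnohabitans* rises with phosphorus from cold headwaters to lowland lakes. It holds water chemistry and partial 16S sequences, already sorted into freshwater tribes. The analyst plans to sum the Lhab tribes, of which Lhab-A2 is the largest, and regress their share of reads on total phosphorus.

The slope depends on what enters that sum. Lhab-A2 appears to include *Polaromonas* relatives from cold habitats, which could inflate headwater counts and distort the trend.

Verify membership first, since even curated alignments can misgroup such similar genera. Pool the survey sequences, references spanning each tribe, and near-full-length sequences of cultures from every neighbouring genus. Discard existing gaps and realign the entire set. Infer trees using both full and amplicon lengths. Count only variants supported within *Limnohabitans* in both, and tabulate uncertain ones separately as Comamonadaceae with their database labels. Then fit the regression.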